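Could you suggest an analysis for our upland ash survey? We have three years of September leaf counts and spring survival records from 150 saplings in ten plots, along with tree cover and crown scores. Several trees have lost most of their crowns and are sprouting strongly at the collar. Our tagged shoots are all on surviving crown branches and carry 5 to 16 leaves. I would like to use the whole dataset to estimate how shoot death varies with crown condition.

Use the whole dataset. Collar sprouts make sick trees look deceptively well when those very leafy shoots, above about 20 leaves, are among the ones scored. Yours were never tagged, so they cannot dilute your estimates.

Code deaths from girdling below the annual growth as missing. Fit a binomial logit model of necrosis on crown status and cover, then one of mortality on those predictors plus necrosis probability and defoliation. Include tree and plot-by-year random effects in each, and report the crown-status odds ratio as applying to ordinary branch shoots.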